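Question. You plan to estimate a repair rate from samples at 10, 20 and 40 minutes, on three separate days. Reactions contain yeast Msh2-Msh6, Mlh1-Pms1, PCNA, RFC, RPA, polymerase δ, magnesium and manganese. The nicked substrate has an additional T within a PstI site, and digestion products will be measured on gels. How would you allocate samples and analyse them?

Model answer. A growing band is being equated with a reaction product. Anything else that accumulates at that position adds to the slope, however many replicates are run. In selections for self-cleaving DNA, for example, folded but uncut strands can travel with cleaved ones and mimic catalysis.

Here PstI nicks the insertion-free strand of unrepaired molecules. Those nicked nearby on the opposite strand by Mlh1-Pms1 yield fragments without synthesis, exaggerating repair by an amount that may change with time.

I would pair all nine samples with time-matched controls lacking only polymerase, so that Msh2-Msh6 still activates nicking. I would fit each day's paired differences, giving three approximate rates. Reactions without Msh2-Msh6 must not be subtracted, because increased strand displacement by polymerase δ can overestimate background. Instead, I would add a 40-minute reaction each day with mispair-binding-defective Msh2-Msh6(F337A), in which mispair-dependent repair should disappear.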